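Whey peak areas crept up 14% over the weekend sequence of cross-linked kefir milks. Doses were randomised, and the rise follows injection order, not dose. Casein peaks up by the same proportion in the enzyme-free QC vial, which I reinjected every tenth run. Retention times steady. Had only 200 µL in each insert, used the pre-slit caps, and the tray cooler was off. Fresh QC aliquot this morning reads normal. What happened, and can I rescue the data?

The samples almost certainly concentrated by evaporation through the pre-slit caps, and the data can probably be rescued. A 14% rise needs only about 25 µL lost from 200 µL, which is plausible over a warm weekend. Caseins and whey rising together point to concentration, and the normal fresh QC argues against lasting detector or injector drift.

1. Recap and chill the vials now. Inject the old QC beside a fresh aliquot. If the old one still reads high, the change is in the vial. If they agree, investigate temporary injector or detector drift.
2. Plot QC area relative to its starting value against injection time, and fit a line or simple smooth curve. Check that the different proteins give the same trend.
3. Divide each sample's areas by the fitted factor at its injection time, so a sample at the 14% point is divided by 1.14. This assumes all vials were loaded together. Correct any standards that sat on the tray too.
4. Check that the corrected whey areas no longer follow injection order and that early and late replicates agree. The repeatedly pierced QC may have evaporated faster than the samples, which would cause overcorrection, although your matching rises are reassuring.
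5. Prepare five or six retained samples afresh, spanning the doses and run order. If they match the corrected results within your normal precision, use the corrected set. Otherwise, rerun from retained material.

If individual vials evaporated unevenly, casein-to-whey ratios within each injection will cancel the volume loss. Use those only if your chosen whey peak is independent of dose, since whey proteins can be cross-linked in heated kefir milk.

Randomising protected your dose comparison from systematic bias. Keep the raw areas and report the correction alongside them. Next time, turn the cooler on, use unslit septa if your needle allows, fill the vials further and give each QC injection its own vial.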